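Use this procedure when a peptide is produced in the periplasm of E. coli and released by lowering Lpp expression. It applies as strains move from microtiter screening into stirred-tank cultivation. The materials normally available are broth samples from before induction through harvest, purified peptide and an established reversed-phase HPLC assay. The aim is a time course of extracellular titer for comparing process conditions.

The customary assay acidifies and clarifies supernatant before HPLC, and it can miss almost all the product after strong knockdown in a reactor. Shed outer membrane vesicles probably enclose the peptide and resist acid. Spiked standard is free in solution and cannot reveal this loss, and success in microtiter cultures does not carry over reliably.

1. Pellet cells at each time point and save untreated supernatant. Do not acid-precipitate, filter or ultracentrifuge it, since each may remove vesicles.
2. Heat the supernatant in SDS sample buffer. This is the essential step, because detergent releases enclosed peptide.
3. Separate several dilutions on a 10–20% Tricine gel. Put a purified peptide dilution series on every gel, since staining varies, and include a preinduction sample to identify overlapping host bands.
4. Stain with Coomassie and quantify the intact band within the standards' linear range. Exclude fragments, which are not intact product.
5. Calculate supernatant titer in g/L as band micrograms divided by microliters of original supernatant loaded. For titer per liter of broth, multiply by the liquid volume fraction, because cells occupy space.
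6. Run HPLC on the same early, middle and late reactor samples, adopting it only if all agree within replicate error. A clear band with little HPLC signal suggests failed recovery, so report the gel value. Confirm doubtful bands by immunoblot or mass spectrometry.
7. Investigate disagreement by blotting supernatant for OmpA against a control without knockdown and estimating lysis from extracellular DNA. Raised OmpA with little lysis suggests vesicles, which electron microscopy can confirm.
8. Revalidate after changing medium, scale or knockdown strength, since recovery may change. Check new extractions against the gel too, because even urea may leave vesicles closed.

Densitometry is less precise than HPLC and may count product that purification cannot recover. The evidence covers one fusion peptide in one host, and enclosure remains an inference. HPLC can remain usable in plates and with weak knockdown.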